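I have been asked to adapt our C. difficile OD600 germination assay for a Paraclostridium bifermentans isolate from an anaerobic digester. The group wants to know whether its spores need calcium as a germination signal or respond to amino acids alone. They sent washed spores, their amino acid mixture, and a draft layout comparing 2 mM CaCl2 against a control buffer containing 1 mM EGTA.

That millimolar EGTA catches my eye. C. difficile appears to need low-micromolar calcium as a cofactor, so similar spores could stall without needing any calcium signal. Whether this isolate behaves that way needs checking.

My baseline will be unchelated buffer with no calcium added. Separately, I'll titrate 0–50 µM EGTA, then test the lowest blocking dose, equimolar calcium, both, and neither. Rescue without stimulation by calcium alone would suggest a trace requirement. Baseline germination would show that added calcium is unnecessary, though excluding a signal from neighboring spores requires dipicolinate-free ones.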